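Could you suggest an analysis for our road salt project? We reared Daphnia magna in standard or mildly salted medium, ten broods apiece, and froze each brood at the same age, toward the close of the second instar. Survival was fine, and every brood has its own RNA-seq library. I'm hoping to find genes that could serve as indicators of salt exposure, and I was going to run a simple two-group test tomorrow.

Stage the broods first. Same-age broods can differ in their progress toward molting, and if salt slows them, your indicators may merely report that delay. Use the premolt genes kkv and nvd1 to label expression clusters as sub-stages, then compare media only within sub-stages containing replicates of both. Take the first principal component of the two markers' variance-stabilized counts as phase, check that the groups overlap, and test `~ phase + treatment` against `~ phase`. Support comes from D. pulex, so verify the markers in a short untreated time course.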